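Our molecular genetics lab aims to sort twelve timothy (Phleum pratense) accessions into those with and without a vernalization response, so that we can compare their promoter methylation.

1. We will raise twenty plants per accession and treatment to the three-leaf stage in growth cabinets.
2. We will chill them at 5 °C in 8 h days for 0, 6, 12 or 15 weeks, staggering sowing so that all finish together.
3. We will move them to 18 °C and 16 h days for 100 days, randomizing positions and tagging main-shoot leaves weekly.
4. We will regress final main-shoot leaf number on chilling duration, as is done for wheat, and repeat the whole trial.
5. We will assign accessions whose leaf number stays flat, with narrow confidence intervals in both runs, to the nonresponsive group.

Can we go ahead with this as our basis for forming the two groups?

Final leaf number works in wheat because cold brings forward the point at which the main shoot stops making leaves and starts making an ear. For a flat line to mean no response in timothy, I need that count to capture the effect of cold just as faithfully, and I doubt that it will.

Timothy needs long days to flower, and it keeps growing slowly at 5 °C. During twelve or fifteen weeks of 8 h days, I would expect it to add several leaves while remaining vegetative. The unchilled plants, meanwhile, enter inductive days at the three-leaf stage. Cold could reduce the number of leaves made after transfer while the leaves added during chilling cancel that saving. A responsive accession could then head much sooner and still finish with the same total. An unresponsive one might actually show a rising count.

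I also see a risk in plants whose main shoots never head. They have no final leaf number, and dropping them could remove the strongest evidence of a need for cold. Since timothy can often flower without chilling, its response may show mainly in how quickly and how completely it heads.

Too little cold seems an unlikely explanation for a flat line, given fifteen weeks. Staggered sowing and randomized positions deal with differences in forcing conditions, and twenty plants in two runs should give reasonable precision. But narrow intervals cannot expose a cancellation built into both runs. I am fairly sure this could misclassify accessions, though I cannot tell how many, and those errors would blur the methylation comparison.

I would not form the groups from leaf number. I would keep the trial and classify on time from transfer to heading, retaining plants that have not headed by day 100 as censored observations, so that both speed and failure to head count. Because larger plants may head sooner regardless of cold, I would include unchilled controls raised in warm short days to a matching leaf stage. Only accessions in which chilling gives no meaningful advance over those controls in both runs would enter the nonresponsive group.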